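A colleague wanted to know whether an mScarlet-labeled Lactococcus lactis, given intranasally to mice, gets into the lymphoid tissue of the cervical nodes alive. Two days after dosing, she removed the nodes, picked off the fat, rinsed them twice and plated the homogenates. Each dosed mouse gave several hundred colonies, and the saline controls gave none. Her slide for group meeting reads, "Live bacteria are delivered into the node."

Her plates show that living bacteria reached the piece of tissue she removed. That piece includes the capsule and stubs of lymphatic vessels, which rinsing is unlikely to clear. Bacteria lodged there can give hundreds of colonies, even a thousand, while the interior is almost empty.

To support the slide, she should repeat the dosing with some mice for plating and others for microscopy. The imaging nodes should keep their adjoining tissue and be fixed, frozen and cut lengthwise at 10 µm. Sampling must be generous, since imaging a tenth of a specimen holding 300 bacteria reveals only about 30.

After staining with B220, CD3 and DAPI, she should scan each section from edge to edge at about 40×, using mice given unlabeled Lactococcus to judge background. Every intact bacterium is then scored as lying in surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Bacteria in the last two, together with positive cultures, would support live delivery on day two. For now, the slide should say, "Live bacteria reach the node or its attached tissue."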